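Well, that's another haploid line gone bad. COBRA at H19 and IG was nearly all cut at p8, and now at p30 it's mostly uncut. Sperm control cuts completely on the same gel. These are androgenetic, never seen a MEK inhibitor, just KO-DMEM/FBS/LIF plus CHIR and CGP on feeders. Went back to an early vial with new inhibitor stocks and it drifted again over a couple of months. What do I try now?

I'd go back to your earliest vial and take the serum out. CGP in place of a MEK inhibitor isn't enough: with FBS present, H19 and IG methylation can look fine early and then erode. Your repeat argues against bad stocks, and the sperm control rules out a failed digest.

Keep the feeders, 1.5 µM CGP, 3 µM CHIR and 1,000 U/ml LIF, but move permanently to 1:1 DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX. For new lines, use 15% FBS for the outgrowth and first one or two passages, since outgrowths started serum-free tend not to survive passaging.

Serum is the likely culprit rather than a proven one, and p8 is a late switch, so check it in your line. Sort 1n cells, pick about 24 colonies, and bank those that cut fully at both DMRs. Deplete feeders before testing, since they contribute both methylated and unmethylated alleles. Then split two or three good clones between the new medium and your current one.

Run COBRA and a DNA profile every four or five passages. If some clones hold in both, the bulk culture was probably being overtaken by demethylated cells, so keep those clones. If everything drifts, try halving both inhibitors, or serum/LIF alone, though you may see more differentiation and need more frequent sorting. Drop any ascorbate or KSR too, since vitamin C promotes TET activity.

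Don't spend time rescuing p30, because lost germline imprints generally don't return, even in the new medium. Meanwhile, freeze plenty of early vials, keep experiments within about five passages of a tested bank until the line proves stable, and recheck each edited clone before injection.

If the goal is semi-cloned mice, the fallback is deleting the H19 DMR and IG-DMR with paired guides. The deletions mimic the silencing effect of paternal methylation, so they add little if it holds, but even your drifted cells may then serve if their karyotype is sound. The deletions do pass to offspring, so you'd need to breed them out, and they won't suit a study of imprinting itself.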